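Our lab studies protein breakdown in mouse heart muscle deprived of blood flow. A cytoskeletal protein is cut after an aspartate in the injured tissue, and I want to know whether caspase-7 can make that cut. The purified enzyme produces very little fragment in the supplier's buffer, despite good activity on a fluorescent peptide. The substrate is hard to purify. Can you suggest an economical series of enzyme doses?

A dose series in the supplier's buffer is the customary next step, but it would spend your protein at a pH that may not represent the tissue. Ischemic heart cells acidify substantially, and peptide activity cannot tell you how cleavage of a folded protein will respond.

Caspase-8, for instance, is weak on gasdermin E in ordinary buffer yet distinctly better at pH 6.5. It targets the same Asp270 as caspase-3 and may replace that enzyme in acidified cells. This is not yet well established, and only a test will show whether your pair behaves similarly.

Begin with six small tubes in MES/HEPES caspase buffer, covering pH 7.4, 7.0 and 6.5 with and without 100 nM caspase-7. Use 2 µM substrate and withdraw aliquots at 0, 30 and 120 minutes. Go lower if intracellular measurements in your model warrant it. Check the most acidic condition with an inhibitor and an aspartate-to-alanine mutant, and test a known substrate at both ends of the range.

Only then titrate enzyme, at the tissue's pH. Showing that caspase-7 makes the cut in heart cells will also require depleting it and other candidates individually.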